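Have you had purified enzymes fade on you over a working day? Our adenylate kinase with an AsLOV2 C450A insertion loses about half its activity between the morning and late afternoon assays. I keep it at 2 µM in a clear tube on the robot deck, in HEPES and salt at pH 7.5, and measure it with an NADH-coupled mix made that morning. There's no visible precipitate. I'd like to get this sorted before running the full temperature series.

My best bet is that the dilute enzyme is deteriorating on the deck, through slow unfolding or sticking to the tube. Keep a concentrated stock on ice and dilute just before each run into low-binding tubes, with 0.1 mg/mL BSA in the buffer.

Light is the next suspect. C450A cannot form the normal adduct, but its flavin still absorbs blue light and can generate damaging reactive oxygen, so use foil or an amber tube. Hours of blue light can also push C450A into its lit state, though room lighting may be too weak to do this.

To separate these in one day, leave enzyme in your current buffer in clear and wrapped tubes on the deck, with a third wrapped on ice. That afternoon, assay all three and a fresh dilution with both morning and fresh mix. Loss only in the clear tube means light, loss in both deck tubes means warmth, and loss in all three suggests adsorption or dilution itself. If it is light, recovery in darkness would suggest switching rather than damage. If fresh enzyme reads low only in old mix, blame the mix. Should the fading persist, thaw a single-use aliquot for each run.

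For the temperature series, incubate in the dark, shuffle the order and repeat a 25 °C reference throughout. Check that doubling the coupling enzymes leaves the rate unchanged at both extremes, so you know you are measuring the kinase.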